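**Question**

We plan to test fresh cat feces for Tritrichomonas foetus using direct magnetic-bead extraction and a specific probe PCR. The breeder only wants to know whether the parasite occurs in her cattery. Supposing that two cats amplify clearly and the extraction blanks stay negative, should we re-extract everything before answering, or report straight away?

**Best answer**

You are feeding a sensitive reaction with crude material, whose other ingredients can depress the signal. Blood glutathione assays suffer similarly, probably because leftover solvent slows their enzyme. Direct cat fecal extracts can inhibit nearly every PCR, which is why surveys benefit from washing 100 mg in 2:1 chloroform:methanol and extracting the dried solids.

To mislead you, though, inhibition needs a conclusion that rests on a negative result or a quantity. Yours rests on specific positives. Those reactions may well be delayed, and other cats may be missed, but neither possibility changes the answer about the cattery. Use the extracts you have, and report straight away that the parasite is present.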